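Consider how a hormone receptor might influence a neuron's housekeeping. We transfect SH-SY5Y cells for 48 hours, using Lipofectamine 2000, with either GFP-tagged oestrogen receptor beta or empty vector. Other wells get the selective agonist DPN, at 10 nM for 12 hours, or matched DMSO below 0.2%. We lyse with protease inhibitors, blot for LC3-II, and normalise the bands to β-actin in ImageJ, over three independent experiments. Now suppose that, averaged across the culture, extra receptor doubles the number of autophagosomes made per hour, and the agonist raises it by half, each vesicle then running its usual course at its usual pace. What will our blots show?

Let's follow one LC3 molecule. It is lipidated onto a forming autophagosome, travels with it, and is then either cleaved off or digested in a lysosome. The pool we blot is therefore roughly the formation rate multiplied by the residence time.

Could slower clearance be what raises our band? In an unknown sample it could, but here each vesicle keeps its usual pace, so the pool follows production. Nor will degradation erase the rise. Vesicles turn over in roughly tens of minutes to a few hours, so 12 or 48 hours allows the larger pool to build, and it is still there when we lyse promptly.

Our cells also experience Lipofectamine, which can itself stimulate autophagy. The empty-vector cells get the same exposure, however, and the doubling is already averaged across the culture, so we needn't discount it for untransfected cells.

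We should see LC3-II relative to β-actin at roughly twice the empty-vector level with extra receptor, and roughly 1.5 times the DMSO level with DPN, given unsaturated bands. To demonstrate from the blots themselves that formation had increased, we would add matched wells with and without bafilomycin A1.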